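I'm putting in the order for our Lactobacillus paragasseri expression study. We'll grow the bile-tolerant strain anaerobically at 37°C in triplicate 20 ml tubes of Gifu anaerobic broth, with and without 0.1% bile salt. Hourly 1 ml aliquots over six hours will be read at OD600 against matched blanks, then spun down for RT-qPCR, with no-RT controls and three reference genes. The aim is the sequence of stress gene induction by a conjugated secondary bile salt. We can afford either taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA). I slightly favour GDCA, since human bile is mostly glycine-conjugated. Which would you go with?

Human bile is indeed mostly glycine-conjugated, but it normally works in an intestine where bicarbonate keeps the pH near neutral. There, both salts stay ionised and dissolved. A closed tube of Lactobacillus has no such control. Gifu broth starts near pH 7 and contains less sugar than MRS, but it is modestly buffered, and its glucose can yield roughly 30 mM lactic acid. Depending on the inoculum, the pH could move well towards 5 during your six hours.

That matters for GDCA, whose pKa lies around 4 to 5. As the broth acidifies, more becomes protonated, enters cells more readily and may eventually precipitate. The stress would then change in strength and kind over the time course, so a late gene might reflect changing chemistry instead of a later step in the response. Precipitate would also add to OD600, and uninoculated blanks would miss it because they never acidify. TDCA carries a sulfonate that stays charged at any pH the culture can reach.

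The strain may also alter the compound directly. This group of lactobacilli commonly has bile salt hydrolases, which release deoxycholate, a more toxic and less soluble molecule. Many of these enzymes prefer glycine conjugates, which again favours TDCA, although your strain could cleave either. The remaining design raises little concern. Sampling removes only about 7 ml of 20, the no-RT controls cover genomic DNA, and three reference genes should expose an unstable one. The untreated tubes help separate ordinary growth effects, though they cannot reveal an interaction between acid and bile salt.

I would order TDCA, since it is still a physiological conjugated secondary bile salt and is more likely to give a steady exposure. In the first run, keep the supernatants you are already generating and test them for free deoxycholate by thin-layer chromatography. If little appears, interpret the whole series as planned. If it accumulates, attribute only the earlier time points to the conjugated salt.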